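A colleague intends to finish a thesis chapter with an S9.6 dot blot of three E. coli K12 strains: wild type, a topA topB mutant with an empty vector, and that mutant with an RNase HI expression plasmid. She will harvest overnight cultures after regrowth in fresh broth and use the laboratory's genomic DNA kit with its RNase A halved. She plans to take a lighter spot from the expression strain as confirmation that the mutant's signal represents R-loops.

The plasmid cannot provide that confirmation. With this extraction, double-stranded or folded RNA can remain in the DNA and bind S9.6 strongly. The background is particularly pronounced in the topoisomerase mutant without extra RNase HI, so her expected pattern could come from RNA, hybrids or a mixture.

She should keep the strains and add a digestion before blotting. I recommend the following conditions, though nobody has shown them to be better than alternatives. From every preparation, she should set up two tubes containing 300 ng of DNA and 2 U of RNase III in RNase III buffer. One also receives 0.8 μg of RNase HI. Both spend 3 hours at 37°C before phenol/chloroform extraction and ethanol precipitation. Equal amounts then go onto a single membrane.

The mutant does have real hybrids that remain after RNase III and decline with overproduction, so the experiment is worth doing. For the chapter, she should subtract each doubly digested spot from its RNase III-only partner and compare those differences.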